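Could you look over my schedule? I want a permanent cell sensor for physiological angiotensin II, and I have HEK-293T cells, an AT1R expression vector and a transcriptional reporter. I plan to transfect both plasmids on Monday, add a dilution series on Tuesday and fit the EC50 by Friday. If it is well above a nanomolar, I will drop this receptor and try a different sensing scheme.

Friday's number could make you throw away a working design. When AT1R and the reporter are both transient in HEK-293T cells, half-maximal activation takes more than a hundred times as much angiotensin II as it does in a selected pool carrying the receptor in its genome. Your quick version will miss the subnanomolar physiological range, which that pool reaches.

I would change the schedule as follows.

1. Move AT1R into a Sleeping Beauty transposon with a resistance marker, and deliver it with the transposase.
2. Allow roughly ten days for antibiotic selection, and keep the survivors together. Almost all the sensitivity gain is there before cloning.
3. Introduce your existing reporter transiently.
4. Measure the whole dose-response curve, fit the EC50, and inspect the signal at the concentrations you need, since EC50 is not a detection limit.

Don't rely on plasmid titration as a shortcut. It can improve fold induction without telling you anything about the curve's midpoint. Start the integration on Monday, and move your verdict to the day you have the pool's curve.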